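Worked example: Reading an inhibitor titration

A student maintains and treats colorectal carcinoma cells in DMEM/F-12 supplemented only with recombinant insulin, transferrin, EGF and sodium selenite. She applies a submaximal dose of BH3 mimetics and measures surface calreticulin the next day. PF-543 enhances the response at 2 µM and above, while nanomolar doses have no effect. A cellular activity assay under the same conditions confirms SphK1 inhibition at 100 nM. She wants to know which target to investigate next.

The usual approach is to compare the effective dose with the doses that engage each enzyme. PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM.

This comparison can mislead when the medium contains ordinary serum. Serum provides sphingosine-1-phosphate (S1P), which may replace what an inhibited SphK1 no longer makes, and such cultures need testing in delipidated serum. The student's medium, however, contains no serum or other source of S1P. She can interpret her titration as it stands.

Because 100 nM inhibits SphK1 without enhancing calreticulin, SphK1 inhibition alone appears insufficient. The response at 2 µM points toward SphK2, possibly together with SphK1, or toward an unrelated target.

She should keep her medium and deplete SphK2 genetically, with and without 100 nM PF-543. For each condition, she divides the stimulated signal by that of stimulated control cells. Reproducing the enhancement would support a role for SphK2. Micromolar ABC294640 cannot replace this test, since it engages SphK1 as well.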